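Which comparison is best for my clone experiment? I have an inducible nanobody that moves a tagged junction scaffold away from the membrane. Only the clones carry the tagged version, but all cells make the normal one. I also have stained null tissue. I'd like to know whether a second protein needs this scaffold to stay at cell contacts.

Most people would pick one convenient time, compare each clone with the cells next door, and treat the null as the largest possible effect. That can miss a real dependence.

Yanking away the tagged pool can disrupt complexes even with normal protein around, freeing a partner that stays put in nulls. The effect can cross into surrounding cells and be largely over in an hour.

So take your first sample the moment a fast induction finishes, followed by hourly ones. Measure the partner in an identical membrane-free circle in each cell, stepping away from the clone. Treat each side separately, since spread can be one-way, and average per specimen. Your control cells lie wherever that curve falls to baseline.

Also stain to see where the normal scaffold went, include uninduced and nanobody-only samples, check partner abundance and junction integrity, and confirm with a second removal tool. This behavior is documented for Dishevelled in fly wings, so test yours with different amounts of untagged protein, including none.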